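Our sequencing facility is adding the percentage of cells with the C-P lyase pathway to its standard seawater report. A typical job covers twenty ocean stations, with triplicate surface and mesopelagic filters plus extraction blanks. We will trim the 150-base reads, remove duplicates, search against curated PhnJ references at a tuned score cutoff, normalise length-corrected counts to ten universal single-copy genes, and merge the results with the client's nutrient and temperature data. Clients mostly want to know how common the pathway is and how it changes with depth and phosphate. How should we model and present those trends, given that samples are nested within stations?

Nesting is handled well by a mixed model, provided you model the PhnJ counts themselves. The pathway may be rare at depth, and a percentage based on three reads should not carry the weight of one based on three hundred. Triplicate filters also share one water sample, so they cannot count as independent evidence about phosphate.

The report promises a pathway while counting a single gene, so I would ask whether another essential subunit would give clients the same answer. Nothing in the pipeline tests that, and blanks cannot expose misassigned seawater reads. You have only limited experimental evidence to tell you how far the answers can diverge, as the design does not reveal it: even a curated phnJ search can give around ten times the prevalence of phnI, with the depth pattern reversed. Spurious hits may be responsible, although sparse references could also undercount the lower gene.

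Make phnI, phnJ and phnM the standard panel, which costs little beyond computing. Compare their abundances and taxonomic assignments in each habitat, and recalculate using lineages found for all three. Fit separate negative binomial models with a log single-copy coverage offset, layer and within-layer phosphate effects, and random intercepts for station and depth within station. Display all three length-corrected estimates with intervals, and mark pathway prevalence or trends as unresolved wherever the subunits disagree.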